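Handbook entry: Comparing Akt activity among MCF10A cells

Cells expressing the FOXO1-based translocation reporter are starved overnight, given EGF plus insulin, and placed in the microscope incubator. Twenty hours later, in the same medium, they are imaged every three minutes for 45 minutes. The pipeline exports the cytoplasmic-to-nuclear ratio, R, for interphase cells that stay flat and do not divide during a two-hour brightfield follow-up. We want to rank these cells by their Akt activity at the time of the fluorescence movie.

1. Check when the growth factors went in, because this decides which frames are usable. For about an hour after starved MCF10A cells receive EGF plus insulin, some reporter leaves the nucleus even with Akt blocked. A movie of that period would overstate Akt activity, and you would need a later window validated with inhibitors. This movie begins twenty hours after stimulation, long after that transient has ended.

2. Keep all 45 minutes, starting with the first frame. Nothing is added when imaging begins, so there is no new transient to wait out.

3. Look over the segmentation and the spread of R as usual. Poor masks distort the ratio, and cells bunched at the reporter's ceiling cannot be ranked reliably. The pipeline has already excluded cells approaching mitosis, whose changing shape would affect R.

4. Take each cell's median R across the whole movie, since the median resists occasional bad frames.

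5. Rank the medians, reading higher R as higher Akt activity, because phosphorylation by Akt shifts the reporter into the cytoplasm.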